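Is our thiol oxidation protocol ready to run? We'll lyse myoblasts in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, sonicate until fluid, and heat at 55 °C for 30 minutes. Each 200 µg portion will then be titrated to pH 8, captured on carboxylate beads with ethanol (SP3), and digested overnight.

DNA fouling the beads is the usual concern, but your sonication deals with that. I'd question the titration, which seems to guard against a loss predicted from how proteins behave in water. Once a procedure unfolds a molecule and changes its solvent, familiar rules about solubility and repulsion can be poor guides.

Here, negative beads and SDS-coated protein look incompatible, yet ethanol probably loosens the detergent and aggregates the protein onto the beads, while concentrated buffer screens the charges. You would be giving up the acidity that protects thiols to prevent a loss you've overestimated.

Delete the titration. SP3 captures roughly 90% or more from this pH 6.0 buffer, and the N-ethylmaleimide can stay in. Mix 200 µg of protein in 200 µl with 40 µl of beads at 50 µg/µl for five minutes. Add 400 µl of absolute ethanol, shake for five minutes, separate for two, and wash twice with 80% ethanol before digesting.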